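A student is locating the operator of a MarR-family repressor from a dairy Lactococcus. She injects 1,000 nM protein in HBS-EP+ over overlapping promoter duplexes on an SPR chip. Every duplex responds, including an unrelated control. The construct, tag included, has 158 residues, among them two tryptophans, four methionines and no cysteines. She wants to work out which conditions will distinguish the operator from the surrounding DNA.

Most people would first lower the protein concentration, and here that is right. Response tracks bound mass, which depends on occupancy and particle size. When a repressor contains cysteine, disulfides can link dimers into heavier particles, so testing 1 mM DTT comes first. This construct has none, which rules out that cause.

Occupancy at concentration C is C/(C + KD). High concentrations therefore fill even weak sites, while dilution empties those sites first. Repeat at 100 and 10 nM in the same buffer, then try salt or competitor if background persists.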